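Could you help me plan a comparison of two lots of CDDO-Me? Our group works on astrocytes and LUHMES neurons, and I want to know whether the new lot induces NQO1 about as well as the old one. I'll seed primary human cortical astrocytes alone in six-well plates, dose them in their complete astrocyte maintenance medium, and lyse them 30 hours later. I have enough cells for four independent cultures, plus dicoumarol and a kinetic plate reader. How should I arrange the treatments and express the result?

Most people would first try dividing each lot's NQO1 activity by that of matched DMSO wells, and that is the right approach here.

That ratio can conceal something when astrocytes are moved into LUHMES differentiation medium based on Advanced DMEM/F12. The medium raises their basal NQO1, and CDDO-Me gives roughly no induction in LUHMES co-cultures grown in it. Your astrocytes are alone and stay in maintenance medium until lysis, where this compound induces the enzyme. You can go straight to the comparison.

1. Seed each independent culture at the same density, with wells for vehicle, old lot and new lot on one plate. This keeps differences between days out of the comparison.
2. Dilute both lots in maintenance medium to 10 nM, with a final DMSO concentration of 0.1%. Give the vehicle wells 0.1% DMSO.
3. After 30 hours, wash the cells, lyse them and measure total protein.
4. Load equal protein from each lysate, and follow the reaction with and without dicoumarol. Take slopes from the linear part of each trace.
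5. Subtract the rate with dicoumarol from the rate without it, and divide by the protein loaded. This gives NQO1 specific activity.
6. Average the technical replicates. Within each culture, divide each lot's activity by the vehicle activity to get its fold induction.
7. Take the logarithm of the new-to-old activity ratio for each culture. Calculate the mean and 95% confidence interval across the four cultures, and convert these back to ratios.

Decide before dosing how large a difference between lots would matter for your work. Report both fold inductions, and treat the lots as comparable at this dose if both induce NQO1 and the interval for their ratio lies within your chosen margin.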